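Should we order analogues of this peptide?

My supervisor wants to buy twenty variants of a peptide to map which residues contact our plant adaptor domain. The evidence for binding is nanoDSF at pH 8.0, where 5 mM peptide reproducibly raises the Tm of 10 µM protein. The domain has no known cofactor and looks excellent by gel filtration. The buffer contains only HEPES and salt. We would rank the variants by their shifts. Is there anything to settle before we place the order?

Best answer: Find out whether the shift survives the removal of trace metal, because your whole contact map depends on that.

A protein need not be a metalloprotein to pick up zinc from reagents or equipment. Histidines, carboxylates and terminal amines can hold it through gel filtration, and a peptide can help coordinate it. At 5 mM peptide, an impurity of 0.1 mol% also supplies 5 µM metal, or half an equivalent for your protein. Your variants could end up ranked by metal coordination or batch contamination.

1. Keep half of the protein and peptide stocks for an untreated comparison.
2. Wash Chelex resin in your buffer until it stays at pH 8.0, since it starts out alkaline.
3. In separate tubes, gently agitate protein, peptide and buffer for an hour with roughly 50 mg of resin per mL. Skipping the peptide could put metal straight back.
4. Take off the resin, switch to metal-free plasticware, and recheck pH and concentrations.
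5. Measure both sets with and without peptide, three times each, holding concentration and heating rate constant. Repeat at any other pH you intend to use.
6. Work out Tm(untreated) − Tm(treated) for the treatment effect, and Tm(treated, with peptide) − Tm(treated, alone) for the peptide shift.
7. If the treatment effect stands clear of the noise, test whether 1 mM EDTA gives a similar Tm and whether a second round of resin leaves it unchanged. Then add back one equivalent of the suspected metal. A rebound points to metal removal rather than damage, and ICP-MS can identify the element.

A shift that persists supports metal-independent binding, even if the baseline drops. In that case, order the variants, treat them the same way, and use the treated baseline. If the shift disappears, establish the metal's role before spending the money. Evidence on how often this happens is thin, so let your own comparison decide.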